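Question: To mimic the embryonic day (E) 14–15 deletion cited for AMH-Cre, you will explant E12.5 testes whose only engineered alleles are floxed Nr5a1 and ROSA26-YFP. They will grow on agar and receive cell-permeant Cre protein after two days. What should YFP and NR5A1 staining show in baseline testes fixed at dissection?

Model answer: This baseline precedes a literature date, which often gives false comfort, because an event can start before anyone has looked for it. With the AMH-Cre transgene, essentially all Sertoli cells can be labeled by E12.5 and lose NR5A1 about a day later. Findings differ among labs, so its users should check stages before E12.5.

Unnoticed early recombination, however, requires a source of Cre. These testes have none until the experimenter adds it, so the earliest possible onset is known directly. Expect no YFP, and normal nuclear NR5A1 in Sertoli and Leydig cells. Use the E12.5 testes as the unrecombined baseline, as planned.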